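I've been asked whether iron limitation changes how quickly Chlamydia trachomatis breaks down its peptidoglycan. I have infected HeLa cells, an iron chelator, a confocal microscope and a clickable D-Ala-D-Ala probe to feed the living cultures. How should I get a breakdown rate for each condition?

I'd be inferring a rate from how much sits in one place, and that depends on traffic both ways. In stressed microglia, cytosolic cytochrome c understates mitochondrial release, probably because vesicles carry it off. My unseen traffic would run inward: fresh label replacing lost label, making both walls look stable and concealing any difference.

Chlamydia keeps using retained probe after washing, even against excess unlabelled dipeptide, so I must stop incorporation. I'll verify that 125 µM MP265, a reversible MreB inhibitor, prevents labelling in both conditions. Then I'll pulse, wash, and chase with drug or vehicle, fitting total fluorescence per inclusion at 0, 5, 15, 30, 45 and 60 minutes for loss during arrest. Extra wells get the drug washed out after an hour, to see whether signal returns without new probe.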